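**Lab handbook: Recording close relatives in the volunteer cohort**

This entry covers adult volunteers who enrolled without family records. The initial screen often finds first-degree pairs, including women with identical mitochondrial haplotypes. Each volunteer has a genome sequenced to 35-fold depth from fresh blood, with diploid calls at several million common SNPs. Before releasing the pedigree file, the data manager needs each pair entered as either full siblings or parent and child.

A parent and child share an inherited allele at essentially every autosomal site, whereas full siblings share none by descent across about a quarter of the genome. That unshared fraction is called k0. When it is estimated from shallow ancient DNA with lcMLkin, it can come out high enough to make a parent and child look like siblings, even with over 500,000 SNPs each. Those data call for routine checks along the chromosomes. Our deep sequencing of fresh blood reads both alleles reliably, so the ordinary genome-wide classification is sufficient.

1. Apply the standard contamination, depth and genotype quality filters, and retain common biallelic autosomal SNPs. This removes the unreliable calls that could imitate a lack of sharing.

2. Run KING and select pairs with kinship coefficients between 0.177 and 0.354. Both relationships have an expected value of 0.25, so this establishes only the degree.

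3. Estimate k0 with PLINK's `--genome` command on SNPs pruned for linkage disequilibrium, and read the Z0 column. Pruning keeps blocks of correlated markers from dominating the estimate.

4. Enter pairs near zero as parent and child, and pairs around 0.25 as full siblings. Expect some spread among siblings, because their actual sharing varies with recombination. KING's IBS0 column, the proportion of sites with opposite homozygotes, should also be almost zero for parent and child. There is no need to add imputation or window plots.

5. Put siblings in the same generation. For parent and child, use the birth dates recorded at enrolment to identify the parent, because k0 carries no information about direction.

6. Run the usual pedigree consistency check and release the file. This last pass catches clerical mistakes, such as a mistyped identifier that gives someone two mothers.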